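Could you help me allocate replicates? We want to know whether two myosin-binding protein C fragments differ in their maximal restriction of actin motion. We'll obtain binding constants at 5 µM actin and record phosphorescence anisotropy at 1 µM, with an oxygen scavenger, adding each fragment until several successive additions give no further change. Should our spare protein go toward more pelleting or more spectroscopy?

Oxygen quenching is the familiar worry with phosphorescence, and your scavenger takes care of it. I also paused over the two actin concentrations, because binding parameters obtained in one setting can miscount bound molecules in another. At the lower concentration, one fragment may bind only half of what you calculate while the other conforms. That would distort any effect expressed per molecule.

It may well happen in your samples, but it can only spoil an answer that uses occupancy. You will watch each response level off and compare the heights of those plateaus. Neither Kd nor Bmax enters that comparison.

Keep the pelleting as planned, and spend the spare protein on anisotropy titrations with independent preparations. Run both fragments on each batch of actin, and report the paired difference in observed maximal restriction with its uncertainty.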